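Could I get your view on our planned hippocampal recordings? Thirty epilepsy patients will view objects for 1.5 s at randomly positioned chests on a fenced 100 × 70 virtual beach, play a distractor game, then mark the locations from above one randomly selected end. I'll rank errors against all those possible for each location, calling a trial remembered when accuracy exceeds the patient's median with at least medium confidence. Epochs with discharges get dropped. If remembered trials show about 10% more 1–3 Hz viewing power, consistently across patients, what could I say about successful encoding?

Comparing later remembered with later forgotten trials was developed largely on word and picture lists. It relies on items being roughly interchangeable, so that sorting by outcome does not also sort by some stimulus property that drives the signal. Beach locations meet that condition only approximately.

Chests near the fence may be easier to place, and boundaries may themselves affect hippocampal low-frequency power. Ranking errors corrects for the different errors possible at each location, although not for the help that landmarks give. The size of the remaining bias is the product of two effects. As a rough illustration, if boundary chests were 15 percentage points more common among remembered trials and raised power by 20%, the spurious difference would be about 3%. Producing the whole 10% would require something like a 30-point imbalance together with a power difference above 30%. With random positions and much trial-to-trial variation in memory, that is unlikely.

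Proximity to the test viewpoint is a weaker concern. The end is chosen randomly and is unknown during viewing, so any advantage it gives mainly adds noise to the labels.

List methods also assume that a correct response reflects memory, whereas a spatial guess can land close by luck. The confidence requirement removes many such guesses, and those remaining would tend to dilute the contrast.

The result would support a subsequent memory effect: hippocampal 1–3 Hz power during viewing is about 10% higher for object locations later recalled accurately and confidently. Adding boundary distance as a covariate is a sensible check, and the effect should largely survive it. The claim is an association with successful encoding in these patients, which may include attention. It does not establish causation, and calling it an oscillation would require a spectral peak above the aperiodic background.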